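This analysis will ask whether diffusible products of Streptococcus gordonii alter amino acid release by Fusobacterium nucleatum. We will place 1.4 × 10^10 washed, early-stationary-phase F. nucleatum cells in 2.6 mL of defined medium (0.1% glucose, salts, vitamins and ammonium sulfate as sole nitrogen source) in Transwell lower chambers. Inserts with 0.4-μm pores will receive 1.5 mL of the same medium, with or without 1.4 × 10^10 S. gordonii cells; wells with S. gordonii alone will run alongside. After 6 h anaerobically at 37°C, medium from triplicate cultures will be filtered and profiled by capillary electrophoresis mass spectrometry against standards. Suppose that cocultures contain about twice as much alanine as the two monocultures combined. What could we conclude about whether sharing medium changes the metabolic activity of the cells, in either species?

The first alternative I would consider is that F. nucleatum grows more in coculture, giving more alanine without any change per cell. That would require roughly a doubling of the producing biomass, or more if growth were gradual. You are starting with about 5 × 10^9 stationary-phase cells per mL, and each well contains only about 4 mg of glucose, with no supplied amino acids or peptides, which this organism prefers. Your inoculum already amounts to roughly several milligrams of dry biomass, so there is too little substrate to double it, particularly in six hours with streptococci competing for the sugar.

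Leakage from damaged cells is another possibility, since streptococcal fermentation could acidify the medium. However, the small glucose supply limits acid production, and these anaerobic conditions largely prevent peroxide formation. Lysis extensive enough to explain the excess should also raise many intracellular metabolites together, which your profile would reveal. I would look for that pattern, but I would not expect it to be the main explanation.

With matched volumes and inocula, independent behaviour should give approximately the sum of the monocultures, or less if glucose becomes limiting. Twice that sum therefore supports the conclusion that sharing medium changes metabolic activity in at least one species, increasing net alanine release without cell contact. It does not identify the species, because alanine crosses the membrane freely, or distinguish increased production from reduced consumption. To assign the effect to F. nucleatum, give it cell-free S. gordonii conditioned medium, subtract the starting alanine, and run the reciprocal experiment.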